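Water diffuses about four times as readily in cerebrospinal fluid as in white matter, so a little fluid in an MRI voxel resembles tissue damage. People with large brain ventricles may have both more of this contamination and more dilute fluid proteins, possibly creating a false link between low protein and damage.

In hearing tests, people asked whether a tone glides up or down are swayed by its overall height. High tones collect "up" answers even when they fall, which shows once accuracy is split by direction. In each example, an uninvited quantity enters the result and is mistaken for the intended one.

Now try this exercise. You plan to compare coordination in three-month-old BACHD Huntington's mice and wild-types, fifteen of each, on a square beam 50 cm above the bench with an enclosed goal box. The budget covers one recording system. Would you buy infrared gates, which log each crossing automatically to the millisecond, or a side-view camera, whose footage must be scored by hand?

To solve it, notice that the gates reduce a complex performance to one figure. Anything else that improves that figure will be booked as ability, however precise the instrument. Crossing time stands where the MRI value and the listener's answer stood. The counterpart of stray fluid or tone height may be poor braking or an urge to escape the height, though neither is proven. If mutants rush, the gates will declare them better coordinated. Tone height is known from the stimulus and can be examined afterwards, but gates leave no record of how a mouse crossed.

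Buy the camera. BACHD mice can cross faster than controls while slipping more and performing worse on the rotarod. Direction depends on model, age and task, and is not consistent between laboratories, so pilot your beam and use two-sided tests. Score starting delay, crossing time and foot slips separately, and read shorter times with more slips as impaired performance.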